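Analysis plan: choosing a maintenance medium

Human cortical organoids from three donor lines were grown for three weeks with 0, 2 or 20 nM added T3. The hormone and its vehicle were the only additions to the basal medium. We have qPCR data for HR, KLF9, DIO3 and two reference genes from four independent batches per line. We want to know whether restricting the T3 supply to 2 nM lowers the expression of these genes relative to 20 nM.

Relative expression will be the primary endpoint. That choice would be unsafe if we were using it to verify an inhibitor. In brain organoids, weeks of T3 with the MCT8 blocker silychristin or the deiodinase inhibitor iopanoic acid can raise these transcripts above T3 alone, so blockade is judged by reduced T3 depletion from the medium. Our cultures received no inhibitor, and expression is itself the question, so the standard analysis applies.

1. We will confirm that both reference genes are stable across doses.
2. We will average technical replicates and calculate ΔCt as the target Ct minus the mean reference Ct.
3. We will model ΔCt for each gene with dose and donor line as fixed effects and batch as a random effect.
4. We will report the contrast between 2 and 20 nM as 2^(−ΔΔCt), with a 95% confidence interval, and adjust the three tests by Holm's method.

Lower expression at 2 nM will be read as a weaker transcriptional response. Cultures without added T3 will show how much induction remains.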